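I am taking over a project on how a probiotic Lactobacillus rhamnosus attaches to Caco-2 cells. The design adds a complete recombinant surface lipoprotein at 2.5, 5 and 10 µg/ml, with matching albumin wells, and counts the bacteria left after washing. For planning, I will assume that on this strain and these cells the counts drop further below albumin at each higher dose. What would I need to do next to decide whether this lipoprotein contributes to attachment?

My first question is whether the reagent is behaving as a competitor. An intact adhesin sometimes fails at that job by binding the bacterial surface as well as the host cell and fastening the two together. The warning would be counts that climb above albumin as the dose increases. I would then want a shortened protein with its bacteria-binding region removed.

My assumed curve runs downward, and it comes from the strain and cells I actually care about. The assay is working in the intended direction, so cloning fragments would solve no problem that I have.

I can therefore express each count as a percentage of its matched albumin control, summarize independent cultures at each dose, and read the decline as competition. That leaves the usual question of specificity, since the soluble protein may be covering sites that other adhesins also need. A deletion mutant that attaches less well, and recovers when the gene is restored, would address that. I will keep the complete lipoprotein as my competitor and move on to the genetics.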